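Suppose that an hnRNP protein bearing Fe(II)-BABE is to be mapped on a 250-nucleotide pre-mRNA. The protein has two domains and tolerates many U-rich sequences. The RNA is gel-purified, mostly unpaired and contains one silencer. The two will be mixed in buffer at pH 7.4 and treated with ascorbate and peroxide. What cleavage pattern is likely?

Note that a weakly discriminating protein has an entire accessible polymer to itself. Under such conditions, binding spills from the best site onto numerous inferior ones. Here the spill would carry iron to U-rich patches outside the silencer. Expect silencer cuts that may be hard to distinguish from the rest, inviting an exaggerated map of the protein's contacts.

Adding dilute nuclear extract can sharpen the pattern. Its proteins probably block inferior sites, a benefit that can exceed the cost of radical scavenging, although the size of the gain is unknown. Begin with 9% extract, 1 mM ATP and 20 mM creatine phosphate, using 0.9 and 1.2 µM conjugate on 0.1 µM RNA. Run the purified reaction in parallel, score each against its own mock-conjugated cysteine-free control, and adopt the condition with the best reproducible contrast.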